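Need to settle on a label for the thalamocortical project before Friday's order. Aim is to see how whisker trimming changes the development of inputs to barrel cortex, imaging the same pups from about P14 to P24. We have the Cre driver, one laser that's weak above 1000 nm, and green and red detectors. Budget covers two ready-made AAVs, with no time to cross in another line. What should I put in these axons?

I'd use Cre-dependent EGFP to fill the axons and Cre-dependent synaptophysin fused to a red protein such as mRuby to mark presynaptic sites, if branch growth and retraction are your main readout. EGFP is bright at 920 nm, so the thinnest structures get your best channel. The red will be weaker on your laser, so try 960 to 1000 nm for both. If it disappoints in vivo, you can still score boutons as green swellings, though you'll miss small ones, and validate them in fixed tissue.

If synapse number is the real question, reverse the colors and order synaptophysin-EGFP with a tdTomato fill. That puts the faint puncta in green, and tdTomato is bright enough to be usable below 1000 nm. Let confirmed stock break a tie.

Choose AAV1 or AAV9 with a CAG or synapsin promoter, and inject VPM at P0 to P2 to allow about two weeks for expression. Start with 50 to 100 nL of a mixture containing each virus at a few times 10^12 vg/mL. Keep the synaptophysin dose modest, since excess spreads along the axon. If labeling is too dense to trace, reduce the volume first, because dilution also reduces coexpression.

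Before Friday, check that your driver expresses Cre in VPM during the first postnatal week. If it comes on late, you may have little signal at P14, and I'd order Cre-independent versions and rely on targeting.

Use the first litter as a pilot, with sections at P14 to confirm the injection site and barrel pattern. Spread into POm will label layers 1 and 5a, so superficial axons may not be the ones you want. Test whether you can resolve boutons in layer 4 through a window before you start trimming.

With either pair, use daily stacks for net puncta density. Young puncta can move, split and merge within minutes, so matching across days can count one relocation as a loss plus a gain. Thalamic axons may differ, so if you want turnover too, image pilot fields every 30 seconds for up to 30 minutes to check that puncta stay put.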